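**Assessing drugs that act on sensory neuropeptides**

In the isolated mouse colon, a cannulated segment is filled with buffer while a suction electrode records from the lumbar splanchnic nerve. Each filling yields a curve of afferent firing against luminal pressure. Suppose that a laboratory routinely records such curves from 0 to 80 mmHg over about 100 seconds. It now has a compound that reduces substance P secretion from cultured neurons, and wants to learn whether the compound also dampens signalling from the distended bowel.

This question requires prolonged, high-pressure distension. Firing during the routine ramp has no detectable substance P component, probably because little peptide is released so quickly. An effective inhibitor can therefore appear inert.

Add atropine and nifedipine (10 µM each) to suppress contractions. Filling at 1 mL/h, record two stable reference ramps to 40 mmHg, which should spend little peptide. Apply compound or vehicle to separate preparations, and maintain treatment during one ramp to 120 mmHg at the same rate, lasting about 10 minutes.

At each pressure, calculate 100 × (firing − resting firing) / (peak increase during the second reference ramp). Compare the curves and their areas, and confirm that compliance is unchanged. Roughly a third of this response depends on peptide signalling, so expect partial inhibition.

The supporting evidence is limited, and duration has not been separated from pressure or rate as the cause. The peak pressure is also above the physiological range. Verify the stimulus with an NK1 antagonist group, such as 10 µM aprepitant. Unless that reduces firing, a negative result is uninformative.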